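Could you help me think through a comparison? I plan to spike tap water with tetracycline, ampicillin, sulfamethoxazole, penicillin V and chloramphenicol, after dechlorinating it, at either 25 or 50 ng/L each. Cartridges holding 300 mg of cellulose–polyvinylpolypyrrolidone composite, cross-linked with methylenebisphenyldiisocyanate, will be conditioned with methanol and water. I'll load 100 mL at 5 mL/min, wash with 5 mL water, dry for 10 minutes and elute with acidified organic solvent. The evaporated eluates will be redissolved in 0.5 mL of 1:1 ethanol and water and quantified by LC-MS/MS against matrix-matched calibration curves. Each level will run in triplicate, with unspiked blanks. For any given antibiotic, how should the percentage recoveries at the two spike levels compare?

Your detector responds to ions with the chosen mass transitions at each antibiotic's retention time, so it helps to start with how much reaches it. Each cartridge receives 2.5 or 5 ng of each compound, giving 5 or 10 ng/mL in the final extract at full recovery. Both are normally measurable by LC-MS/MS.

Something other than your spike could supply signal, such as antibiotic already in the water, carryover or a coeluting compound leached from the sorbent. An uncorrected background equivalent to 5 ng/L would add 20 percentage points at the lower level and 10 at the higher. That much is unlikely in most treated tap water with selective transitions, and your unspiked blanks show exactly what appears without the spike. Coextracted material could also hide signal through ion suppression, but both levels carry the same amount of matrix, and your matched calibration accounts for it.

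The other possibility is that the fraction recovered depends on the load. Even the higher spike puts only 25 ng of total antibiotic on 300 mg of sorbent, so saturation is implausible, and competing organic matter is the same in both samples. A small population of irreversible binding sites could penalise the lower spike, but it would have to fill at around a nanogram to matter, and nothing here suggests that. The likelier losses, including breakthrough, incomplete elution, penicillin degradation and tetracycline complexation by a vast excess of calcium and magnesium, each remove a roughly constant fraction.

For any given antibiotic, you should therefore get about the same percentage recovery at 25 and 50 ng/L, within replicate scatter, with roughly twice the peak area at the higher level. The lower level may be a little noisier, and recoveries may differ considerably between antibiotics.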